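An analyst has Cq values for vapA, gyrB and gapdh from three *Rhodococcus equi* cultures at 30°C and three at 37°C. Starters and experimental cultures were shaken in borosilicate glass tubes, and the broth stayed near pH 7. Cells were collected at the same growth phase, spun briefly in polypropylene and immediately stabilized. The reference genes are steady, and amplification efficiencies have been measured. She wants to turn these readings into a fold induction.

PCR multiplies template by a factor A each cycle. A starting amount N reaches the threshold T when N × A^Cq = T, so N = T × A^(−Cq).

Dividing a test sample by the calibrator cancels T and gives:

Q = A^(Cq at 30°C − Cq of test).

Differences in RNA input scale all genes alike, so they cancel in a second ratio:

R = Q_vapA / √(Q_gyrB × Q_gapdh).

R represents the full temperature response provided that the calibrator is really repressed. That assumption can fail when cultures grow in plastic, some lots of which turn vapA on at 30°C. If the baseline alone rises by a factor b, the apparent response becomes R/b, and b can reach several dozen.

Here, however, the cells grew in glass from the starter onward. They met polypropylene only for a short spin before stabilization, which is reasonable handling. No correction or additional vessel comparison is needed.

The analyst should use each gene's mean 30°C Cq as its calibrator, calculate R for every culture, and report the induction with its replicate variation as usual.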